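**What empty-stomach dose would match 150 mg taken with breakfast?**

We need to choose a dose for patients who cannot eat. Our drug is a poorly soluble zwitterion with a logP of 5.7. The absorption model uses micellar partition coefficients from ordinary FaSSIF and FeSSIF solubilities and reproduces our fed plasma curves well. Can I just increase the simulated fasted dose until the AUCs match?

**Best answer**

Micellar solubility depends on lipid composition as well as bile salt concentration. Oleic acid, absent from your media, can roughly halve a lipophilic zwitterion's fasted solubility, so your dose could come out too low. Fed agreement cannot exclude this if permeability limits fed absorption.

Remeasure both media with and without oleic acid/cholesterol (0.53/0.027 mg/mL fasted, 6.5/0.72 fed). Fit each fasted–fed pair separately and repeat the dose search with both coefficient sets. Lean towards the supplemented answer, but confirm it with fasted clinical exposure, because the effect's generality is unproven.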